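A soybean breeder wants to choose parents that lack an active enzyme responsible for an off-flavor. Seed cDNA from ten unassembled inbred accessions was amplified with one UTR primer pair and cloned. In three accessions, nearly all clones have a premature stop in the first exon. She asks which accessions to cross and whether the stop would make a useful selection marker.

Calling those three accessions nulls could mean selecting parents that still express an intact enzyme. A duplicated first exon might supply a working transcript whose different 5′ UTR amplifies poorly.

Let stop-bearing and intact transcripts start in ratio R and multiply by factors a and b per cycle. After n cycles, the clone ratio is approximately R(a/b)^n. For illustration, a/b = 1.15 over 30 cycles distorts the ratio about 66-fold, enough to make a minority look overwhelming. Extra clones only measure the distorted ratio more precisely. Changing the primer can change a/b while R stays fixed, which exposes the problem.

Therefore, amplify all ten accessions using two non-overlapping forward primers, near and farther from the start codon, each separately with the same 3′ UTR primer. Count about twelve clones per reaction by coding sequence and UTR. Where majorities conflict or another form recurs, sequence the locus and its upstream DNA to assign copies before designing markers.

Favor parents with no intact form detected, and test the suspected loss of function by complementation.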